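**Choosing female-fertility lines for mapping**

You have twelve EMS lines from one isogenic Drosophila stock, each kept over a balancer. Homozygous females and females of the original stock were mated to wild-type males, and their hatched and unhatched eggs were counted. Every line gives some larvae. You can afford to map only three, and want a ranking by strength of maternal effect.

Check the reference before ranking. An inbred parent can lose around half its eggs unaided, so a valuable mutant may match its hatch rate while failing at another stage. Ranking against balancer sisters alone can instead promote lines that merely expose recessive background defects.

1. Count hatching for homozygotes, balancer sisters and parental females, using the same male stock and 300 to 400 eggs each.
2. Wherever the controls disagree substantially, fix short collections about 50 and 90 minutes after laying. Assign mitotic cycles with DAPI to at least 150 eggs per cross.
3. Fit an ordinal logistic regression of cycle on maternal genotype and collection time, with Holm correction of the three pairwise comparisons.
4. Find where parental embryos stall, which may be cycle 1. Remove embryos stalled there from every genotype and refit. Record both fits and the fractions removed.

Prioritize lines whose controls now agree while the mutant differs from both. Lines failing at the parent's own stage need outcrossing or transgenic rescue before you can judge them.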